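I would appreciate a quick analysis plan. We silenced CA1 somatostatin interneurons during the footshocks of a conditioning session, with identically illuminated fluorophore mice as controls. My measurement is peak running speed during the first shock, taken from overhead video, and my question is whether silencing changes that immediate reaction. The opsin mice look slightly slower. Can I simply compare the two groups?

A hasty result would exaggerate certainty by counting video frames as replicates. Take one peak speed per mouse, check pre-shock movement, and report the group difference with a confidence interval.

Silencing during shocks complicates later laser-off recall, because retrieval may require silencing again. Claims of failed learning therefore need off-on-off tests in counterbalanced training and novel contexts. Labs' findings vary, so check that yourself if you study recall. Your measurement is an immediate reaction to the first shock, with no fear memory to retrieve. Go ahead with the ordinary comparison.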